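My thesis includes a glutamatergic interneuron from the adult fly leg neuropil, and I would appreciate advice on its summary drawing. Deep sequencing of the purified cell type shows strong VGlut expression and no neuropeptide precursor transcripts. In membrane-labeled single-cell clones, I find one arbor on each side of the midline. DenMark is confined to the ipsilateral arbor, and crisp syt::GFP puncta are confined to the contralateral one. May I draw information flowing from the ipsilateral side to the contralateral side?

Your cell expresses no neuropeptide precursor, and that makes the ordinary interpretation appropriate. Go ahead and draw the arrow.

I would hesitate if this neuron made a peptide alongside its glutamate. In such cells, syt::GFP sometimes reports chiefly the peptide-bearing dense-core vesicles, so an apparent dendrite can conceal clear-vesicle synapses despite brilliant labeling elsewhere. One would then compare nsyb::GFP against a peptide stain and examine the ultrastructure. Your neuron has no peptide store to account for its puncta. They can be taken as ordinary synaptic vesicle clusters, which makes them a fair internal control for the other side.

To finish, outline each arbor using the membrane channel. Measure background-subtracted DenMark and count syt::GFP puncta within each outline, keeping acquisition settings and thresholds the same on both sides. Exclude dim, even fluorescence in the crossing neurite, as it probably represents cargo on its way to the terminals. Check that the arrangement repeats across animals.

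Then label the ipsilateral arbor as input and the contralateral arbor as output, and state in the legend that the assignment rests on marker distribution.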